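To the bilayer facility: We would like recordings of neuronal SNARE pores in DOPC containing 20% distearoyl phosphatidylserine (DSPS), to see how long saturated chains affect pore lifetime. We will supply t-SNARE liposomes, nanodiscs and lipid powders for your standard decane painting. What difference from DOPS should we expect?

Reply: Your variable reaches the membrane only if the carrier liquid dissolves it. Otherwise, a sample can look sound while lacking the ingredient on its label. DPPS is too insoluble in decane for painting, and I suspect DSPS, with longer saturated chains, is too. You could see broken membranes, or lifetimes that say little about DSPS. An unsaturated replacement would remove the packing you care about.

Check a little in decane at working concentration, where cloudiness or sediment would confirm the problem. We would then borrow the DPPS procedure, which needs validating for DSPS. We suspend lipids in water at 30 mM, mix five volumes with one of your liposomes, and dry 6 µL over the aperture under vacuum for an hour. After adding trans buffer, we press the hole open, fill cis, and brush on plain decane to reseal. Please send enough liposomes to prepare DOPS controls this way too.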